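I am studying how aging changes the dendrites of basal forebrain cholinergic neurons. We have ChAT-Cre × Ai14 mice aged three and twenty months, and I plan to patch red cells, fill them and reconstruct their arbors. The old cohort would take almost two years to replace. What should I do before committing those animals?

Immunostain sections from both ages for ChAT, and proceed if at least 95% of red cells in your target nucleus are positive. Color alone is insufficient because labeling differs across colonies and individuals, so also exclude mice with obvious ectopic expression.

Your cohort will probably pass, as ChAT crosses here typically equal adult Cre-dependent AAV in specificity. The fallback is about 30 nl of such a virus in another color, a four-week wait and the same stain. With Vgat-IRES-Cre, virus would be my first choice, since its cross can mark most cholinergic cells.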